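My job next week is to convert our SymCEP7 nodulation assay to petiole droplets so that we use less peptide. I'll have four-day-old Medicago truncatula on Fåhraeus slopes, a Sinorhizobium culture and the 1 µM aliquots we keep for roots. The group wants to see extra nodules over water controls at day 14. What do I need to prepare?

I need a weaker solution. Used straight, those aliquots would cost me nodules on petioles, even though they add nodules on roots. At 100 nM I'd see no detectable change, so I have to get down to between 10 pM and 10 nM.

Any root-treated plants I keep should still get 1 µM, with roughly two days' head start. Shoots need no head start, provided I begin by the time the bacteria go on. I'll dilute an aliquot a hundredfold, apply 10 µl at inoculation and replenish the droplet daily for five days.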